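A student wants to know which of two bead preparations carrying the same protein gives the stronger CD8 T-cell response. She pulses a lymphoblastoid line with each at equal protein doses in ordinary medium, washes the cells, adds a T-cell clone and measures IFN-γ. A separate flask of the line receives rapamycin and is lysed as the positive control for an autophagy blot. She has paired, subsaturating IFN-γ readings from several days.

Write background-subtracted IFN-γ as Y = gA, where A is the antigen's contribution and g is the coculture's general responsiveness. Comparing two conditions gives Y₂/Y₁ = (g₂/g₁)(A₂/A₁).

Treating presenting cells with rapamycin can lower g despite washing, and a matched minimal-peptide control is then needed to estimate g₂/g₁. Here, the only treated cells were lysed for a blot. Both cocultures use the same untreated cells, so g cancels.

Calculate ln(Y₂/Y₁) for each day, average, and exponentiate the mean and its confidence limits. This ordinary ratio compares how well the preparations stimulate.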